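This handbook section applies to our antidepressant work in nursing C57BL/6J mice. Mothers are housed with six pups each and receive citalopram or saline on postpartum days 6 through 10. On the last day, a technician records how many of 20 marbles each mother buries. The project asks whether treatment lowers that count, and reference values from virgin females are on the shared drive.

1. Test the dam without her litter. With pups present she buries about one marble, so saline and drug groups look alike even when the drug works. Switching cages does not fix this.
2. Keep the pups warm in another room so that she cannot hear their ultrasonic calls.
3. Give her 30 minutes on 5 cm of sawdust, add 20 marbles, and count those at least two-thirds covered after 20 minutes. Fixed timing keeps separation equal across groups.
4. Set the virgin reference values aside. Citalopram at 5 mg/kg/day intraperitoneally for five days, ending 30 minutes before testing, can nearly abolish burying in separated dams without affecting virgins. Support for this regimen is limited, so pilot it in dams.
5. Confirm that saline dams bury well above two marbles on average, because a null result at the floor says nothing about efficacy.
6. Compare rotarod performance and activity between treated and saline dams, since sedation also reduces burying.
7. Report the outcome as burying during pup separation, which may differ from baseline anxiety.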